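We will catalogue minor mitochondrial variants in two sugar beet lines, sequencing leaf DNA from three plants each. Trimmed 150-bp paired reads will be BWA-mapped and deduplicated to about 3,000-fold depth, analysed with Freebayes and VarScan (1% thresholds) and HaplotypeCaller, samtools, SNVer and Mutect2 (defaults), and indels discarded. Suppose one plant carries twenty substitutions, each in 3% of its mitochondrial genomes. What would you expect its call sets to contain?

Let's work out the signal first. At 3,000-fold depth, a 3% substitution gives us about 90 supporting reads, give or take roughly ten. Errors at good-quality bases contribute only a few reads per site, so all twenty variants should be clearly present in the alignments, assuming they lie in uniquely mappable sequence.

Now we ask what each program is looking for. HaplotypeCaller and the samtools/bcftools workflow default to diploid genotypes, meaning variant fractions of 0%, 50% or 100%. Our 3% fits homozygous reference much better than heterozygous, and extra depth does not repair that mismatch. Default depth caps or downsampling can reduce the evidence further. SNVer in its individual mode likewise expects germline allele balance, while its pooled mode depends on the number of haplotypes we declare. This is large enough to remove essentially the whole set.

VarScan at 1% tests the read counts directly, and Mutect2 is designed for low allele fractions, so both suit our signal. Freebayes at 1% will consider these alleles, but if we leave it diploid it may list them with reference genotypes and near-zero quality, so a later quality filter would discard them. The sensitive callers may also add some mapping artefacts, though random error will rarely reach 1%.

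We should therefore expect sharply different call sets. VarScan should contain all or nearly all twenty, as should the raw Freebayes output, and Mutect2 should recover most or all, subject to filtering. HaplotypeCaller, samtools and individual-mode SNVer should contain few or none. Those absences are no evidence against the variants, and requiring agreement among all six would erase them. We should build the catalogue from VarScan, Freebayes in pooled-continuous mode and Mutect2 in mitochondrial mode, then check the supporting reads.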